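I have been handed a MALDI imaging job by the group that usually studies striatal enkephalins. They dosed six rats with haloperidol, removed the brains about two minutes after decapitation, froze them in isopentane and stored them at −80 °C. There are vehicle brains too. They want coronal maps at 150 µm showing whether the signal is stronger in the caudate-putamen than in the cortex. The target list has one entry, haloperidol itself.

Does the way these brains were collected limit what I can measure? It would if I were mapping endogenous enkephalins or dynorphins. Peptidases keep cutting those until the tissue freezes, and probably start again on thaw-mounting, so whole regions can look falsely empty. For that job I would want fresh brains stabilized at 95 °C before freezing.

But my only target is haloperidol. It has no peptide bonds, so peptidases have nothing to cut. Heating would cost some tissue shape without solving any problem I have. The frozen brains are suitable, and I will use them.

I will cut sections at matched coronal levels, thaw-mount them on conductive slides, dry them and apply matrix with deuterated haloperidol as an internal standard. The vehicle sections will tell me whether anything endogenous overlaps the drug peak. After acquiring in random order, I will divide the drug signal by the standard at each pixel, average within each region, and compare caudate-putamen with cortex within each rat.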